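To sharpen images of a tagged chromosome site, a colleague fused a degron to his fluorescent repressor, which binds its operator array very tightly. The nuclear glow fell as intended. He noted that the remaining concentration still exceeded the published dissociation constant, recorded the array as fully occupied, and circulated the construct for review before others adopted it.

His concentration estimate does not establish occupancy. Degradation can remove bound repressor, adding to dissociation and multiplying apparent Kd by 1 + kdeg/koff, where kdeg and koff are the respective rate constants. For unsaturated LacI arrays in yeast, spots can be roughly 15-fold dimmer at equal background. He should instead express stable repressor from a weak promoter, choosing the lowest level at which spot brightness nears its plateau. That figure reflects one degron, which might also disrupt binding, so he should compare both versions in cells with matched background.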